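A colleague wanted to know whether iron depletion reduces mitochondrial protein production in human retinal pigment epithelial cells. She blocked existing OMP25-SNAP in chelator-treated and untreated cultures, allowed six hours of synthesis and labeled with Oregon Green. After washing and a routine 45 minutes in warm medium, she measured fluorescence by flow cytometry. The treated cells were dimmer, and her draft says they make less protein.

The 45 warm minutes gave lysosomes time to remove signal, and iron chelation can induce mitophagy. In activated mouse T cells, such loss makes rapid turnover resemble weak synthesis. Whether it matters in these epithelial cells needs checking.

She should wash cold and read immediately, then read aliquots kept at 37°C for 30, 60 and 120 minutes with 20 nM bafilomycin A or vehicle. After subtracting time-matched tag-negative background, she should divide each reading by the initial one. If signal falls, she should compare synthesis at time zero, with bafilomycin protection indicating clearance. If both cultures hold steady, her washout can stay.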